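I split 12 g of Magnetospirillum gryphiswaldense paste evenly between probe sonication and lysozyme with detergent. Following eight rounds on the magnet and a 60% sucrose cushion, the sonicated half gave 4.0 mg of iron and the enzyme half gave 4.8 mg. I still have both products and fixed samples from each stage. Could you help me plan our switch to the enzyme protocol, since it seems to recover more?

Unbroken cells can accompany magnetosomes through both purification stages, and only about 25–45% of their iron may be magnetite. Weaker lysis could therefore explain your extra 20%.

Before switching, count your fixed samples with a permeant DNA stain to find the unbroken fraction, u. Estimate the fractional excess as k × u / [f × (1 − u)], with magnetite share f at 0.25–0.45 and relative cell recovery k at 0–1. At 90% lysis, this reaches 25–45%. Because that is only a prediction, disrupt and rewash an aliquot, then compare its iron and remaining cells with a rewashed control.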